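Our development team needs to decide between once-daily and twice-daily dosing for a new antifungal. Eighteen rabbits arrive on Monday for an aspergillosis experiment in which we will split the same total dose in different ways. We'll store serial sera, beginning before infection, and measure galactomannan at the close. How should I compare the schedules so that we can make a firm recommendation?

Your comparison depends on reading those first sera before you assign schedules. Certain rabbits stay strongly galactomannan-positive regardless of infection, and a couple in one arm could make a good schedule look inferior. Discovering them at the close leaves that arm short.

Assay next week, before surgery, with a cutoff chosen beforehand, starting from 0.5. Replace animals still positive on a fresh bleed. Evidence on frequency is slim, so you may find none. Recheck within a day before inoculation, read the results, and then randomize. Afterward, compare areas under the galactomannan curves across schedules.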